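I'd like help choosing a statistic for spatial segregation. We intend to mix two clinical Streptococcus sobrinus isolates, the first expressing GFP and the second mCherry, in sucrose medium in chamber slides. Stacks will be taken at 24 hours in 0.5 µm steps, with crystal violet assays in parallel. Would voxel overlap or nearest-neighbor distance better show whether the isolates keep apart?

Both statistics see only colors, and in your design each color stands for an isolate plus its own genetic modification. When two things never vary independently, no calculation can apportion an effect between them. If the red construct draws its cells into clumps, overlap will probably fall and distances rise, and you could report that the natural isolates segregate when they don't.

There is reason to check. Among clinical isolates of the related S. mutans, one can aggregate with an mCherry construct while another is unaffected. The observation is qualitative and unexplained, and I don't know that it extends to your species. Agreement in crystal violet or growth rate would not rule it out.

Before analyzing mixtures, make GFP and mCherry derivatives of both isolates. Image each alone against its unmodified parent, using a common counterstain in a third channel, at five sites in each of three independent experiments. Keep only derivatives whose architecture matches the parent within replicate variation. Overlap is then a reasonable measure for a pair that passes, supported by side views. If both reciprocal pairs qualify, calculate it for each and see whether they agree. Never average in a pairing that contains an altered strain.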